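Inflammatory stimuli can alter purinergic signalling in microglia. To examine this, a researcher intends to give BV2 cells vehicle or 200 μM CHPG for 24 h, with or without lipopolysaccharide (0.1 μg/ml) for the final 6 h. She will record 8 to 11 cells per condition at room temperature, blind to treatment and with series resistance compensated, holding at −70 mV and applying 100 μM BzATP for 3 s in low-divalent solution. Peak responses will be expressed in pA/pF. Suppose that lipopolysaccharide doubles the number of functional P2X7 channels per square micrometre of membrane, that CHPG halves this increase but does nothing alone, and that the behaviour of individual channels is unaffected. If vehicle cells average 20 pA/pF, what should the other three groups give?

The obvious reading is that current density follows channel density. Lipopolysaccharide doubles the number of channels per unit area, taking the response from 20 to 40 pA/pF. CHPG halves that increase of 20 pA/pF, leaving 30 pA/pF, and has no effect when given alone.

A change in cell size might seem able to upset this, since activated microglia can enlarge and change shape, and capacitance is the denominator. However, whole-cell current is the product of membrane area, channel density, open probability and single-channel current. Capacitance is membrane area multiplied by specific capacitance, which is nearly constant at about 0.01 pF per square micrometre. Area therefore cancels. A cell that grew by half at the same channel density would have half as much current again and half as much capacitance again, with the same pA/pF. Growth would matter to the prediction if the doubling referred to channels per cell, but it is specified per square micrometre. Individual channel behaviour is unchanged, and all groups share the same voltage, agonist application and solution.

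The straightforward prediction holds. Allowing for cell-to-cell scatter, the means should be about 20 pA/pF with CHPG alone, 40 pA/pF with lipopolysaccharide alone and 30 pA/pF with both, all as inward currents at −70 mV.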